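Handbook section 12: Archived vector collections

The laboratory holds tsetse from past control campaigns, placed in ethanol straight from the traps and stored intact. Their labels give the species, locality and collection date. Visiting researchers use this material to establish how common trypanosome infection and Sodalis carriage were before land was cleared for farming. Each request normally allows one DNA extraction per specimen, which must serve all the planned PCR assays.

These specimens were preserved with their recent blood meals inside them.

1. Extract only the head and proboscis, removed with a fresh blade. Ingested trypanosome DNA reportedly lasts 24 hours there in living flies, but up to eight days in abdomens, inflating prevalence.
2. Screen for Sodalis, T. vivax, T. congolense and T. brucei. Heads yield all four, the last far oftener than dissection suggests.
3. Retain bodies for paired checks, because those timings are preliminary.
4. Report positivity as an infection proxy, because midgut-only infections are missed and transmissibility is unproven.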